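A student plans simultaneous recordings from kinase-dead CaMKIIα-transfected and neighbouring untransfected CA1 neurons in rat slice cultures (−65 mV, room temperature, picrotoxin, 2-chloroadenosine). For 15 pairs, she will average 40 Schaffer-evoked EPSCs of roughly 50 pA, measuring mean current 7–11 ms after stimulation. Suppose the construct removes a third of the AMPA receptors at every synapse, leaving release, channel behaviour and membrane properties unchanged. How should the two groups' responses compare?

The AMPA current is proportional to the number of activated synapses, the receptors at each, their open probability, their conductance and the driving force. Under the supposition, only receptor number changes. Glutamate molecules released from a vesicle greatly outnumber the receptors, so removing some receptors does not appreciably raise the occupancy of the rest. The waveform keeps its shape, and its mean over 7–11 ms scales by the same factor whether or not that window contains the exact peak.

One possible complication is current through other receptors, which would dilute the reduction. Picrotoxin blocks fast inhibition, while NMDA receptors are largely blocked by normal magnesium at −65 mV and activate slowly at room temperature. Even an unchanged 10% contribution would move the ratio only from 0.67 to 0.70. Polysynaptic input should also be small, given the early window and the 2-chloroadenosine.

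Imperfect voltage clamp could also compress the difference, but 50 pA across a typical series resistance of roughly 20 MΩ gives only about 1 mV of error against a driving force near 65 mV. Local dendritic errors may be somewhat larger, but should remain minor for such small responses.

The transfected neurons should therefore average about two-thirds of their neighbours' response, roughly 33 pA against 50 pA, with the same time course. Individual pairs will scatter because the cells receive different numbers of stimulated inputs, but the expected group difference is a reduction of about one-third.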